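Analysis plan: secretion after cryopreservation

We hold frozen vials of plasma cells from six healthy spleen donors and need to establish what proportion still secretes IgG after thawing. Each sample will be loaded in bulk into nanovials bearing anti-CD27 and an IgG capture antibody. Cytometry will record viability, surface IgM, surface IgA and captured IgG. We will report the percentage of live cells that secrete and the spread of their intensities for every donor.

**Preparation.** Thawed cells will pass through a density gradient and be washed and chilled. The essential addition is 25 µg/mL of unconjugated anti-IgG, made while cells and nanovials are still in separate tubes. Ice does not fully stop release, and any IgG reaching the wrong nanovial stays there, making an inactive cell seem to have recovered.

**Timing.** The blocker stays through the one-hour cold loading. Two 1 mL cold rinses on a 20 µm strainer will remove it before warming, when it would suppress true signal. Secretion will run for 30 minutes at 37 °C. We will extend this only if a time course shows that bright nanovials remain unsaturated.

**Validation.** The benefit in thawed cells is uncertain, so one vial will be divided between blocked and unblocked loading. We will compare IgM or IgA cells and empty nanovials with nanovials that never encountered cells. Success means lower background with the bright peak retained.

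**Endpoint.** Live cells above the 90th percentile of the IgM and IgA group will count as positive. We will note that this cutoff passes a tenth of those negatives by construction.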